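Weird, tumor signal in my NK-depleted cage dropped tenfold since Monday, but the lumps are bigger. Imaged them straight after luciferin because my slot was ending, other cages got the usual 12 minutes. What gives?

You almost certainly imaged too early. After intraperitoneal luciferin, signal usually takes 10 to 20 minutes to peak, so an immediate image can easily read tenfold low. Bigger lumps fit with continued growth after NK depletion.

Reimage at your next slot:

1. Give the usual dose, typically 150 mg/kg, with the same positioning and settings as Monday, and include a control cage.
2. Image at 12 minutes for comparison. If you can, take frames every two minutes out to 25, since the peak can shift as tumors grow.
3. Take caliper measurements and check them against your size limits.

If the signal comes back, exclude the rushed reading and record why. Don't try to scale it up, because the early curve is too steep. If a single mouse stays dim, suspect a missed injection and repeat it. If the whole cage stays dim, large tumors may be necrotic or poorly perfused, and calipers are then the better readout.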